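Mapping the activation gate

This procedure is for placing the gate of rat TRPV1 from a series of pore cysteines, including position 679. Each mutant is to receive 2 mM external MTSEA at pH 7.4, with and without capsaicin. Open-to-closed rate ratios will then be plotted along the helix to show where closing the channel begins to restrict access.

1. Add a 0.1 mM condition in each state at the same pH. Reading ratios as accessibility assumes that rates follow reagent supply. At closed 679, a pH rise that lowers the active, charged form at least tenfold costs only half the rate. Is that reaction nearly saturated? Our best guess is yes, in which case the ratio could misrepresent access.

2. Use fresh reagent, interleave reagent-free sweeps, and read inhibition after washout. These precautions keep hydrolysis, rundown and reversible block out of the time constant τ.

3. Divide τ at 0.1 mM by τ at 2 mM for every mutant and state, because each may behave differently. A value near 20 confirms proportionality.

4. For much smaller values, try τ = τmin + b/C, with C the concentration and both constants free. Trust this for choosing lower doses only if it predicts a third concentration.

5. Dilute until both rates respond proportionally, and confirm that their ratio survives further dilution. Place the gate using only ratios that pass.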